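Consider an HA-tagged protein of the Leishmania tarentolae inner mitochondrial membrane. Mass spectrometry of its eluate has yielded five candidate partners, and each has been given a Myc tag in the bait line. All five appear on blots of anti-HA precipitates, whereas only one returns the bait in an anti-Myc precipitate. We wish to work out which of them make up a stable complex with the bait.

First run mildly solubilized crude membranes on a native gel, and ask which candidates travel with a sharp bait band. The reason follows from how each signal arises.

A pull-down signal requires that two proteins be associated, survive extraction, present an accessible tag, and remain together through washing. Reversing the experiment changes the tag being captured, so the last two conditions may fail while membership stays the same. Burial and dissociation are plausible explanations rather than established ones, but true subunits do give one-way results. Demanding both directions could therefore wrongly discard four of our five candidates.

A native band requires no capture, since subunits migrate together simply by occupying one particle. Yet the blot shows the sum of tagged protein and antibody background, and anti-HA can give a large band unaided. It follows that each antibody needs a lane of untagged cells.

The band also requires survival in detergent. One subunit can be stripped while the remainder still runs sharply, so absence cannot establish nonmembership. Blot for bait and candidate across decreasing detergent concentrations, and consider tagging the other terminus only if the band stays absent.

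Finally, unrelated particles can migrate alike, so we need evidence of physical association. Precipitate in both directions with negative controls, loading about 1% of input, 3–10% of eluate for the captured protein, and the rest for its partner. Three rules result:

- Reproducible co-migration plus specific recovery in either direction supports membership.
- Co-migration by itself is provisional.
- Recovery by itself, even after titration, shows association.

A member's band should also depend on the complex. For doubtful cases, deplete a known subunit and run native and denaturing blots, because a protein can leave without being degraded.

This reasoning fails if the bait complex disintegrates on native gels, and it can admit a tightly bound client. Findings across labs are mixed, so test the rules on a known subunit where possible.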